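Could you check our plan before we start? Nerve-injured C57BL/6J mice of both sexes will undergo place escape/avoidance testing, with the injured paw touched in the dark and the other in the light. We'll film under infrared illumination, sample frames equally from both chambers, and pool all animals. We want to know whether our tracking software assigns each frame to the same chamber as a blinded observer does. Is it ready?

Most people would worry about seeing black mice in a dark box, but your infrared lighting covers that.

I paused longer over the pooling, since contributors that don't change can bury those that do. In worms, scavenger cells can fail to register peptide release from a few stimulated neurons, probably partly because others secrete all along. In your assay, females may show no shift toward the light when males do, which would dilute a drug effect and leave the female result inconclusive.

That could well happen in your cohort, but it can't change your answer. You are comparing two readings of the same frame, and a mouse is in one chamber or the other whether or not it has learned anything. Your sampling also covers both chambers regardless of preference. Go ahead, pool the animals, and report agreement between software and observer as planned.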